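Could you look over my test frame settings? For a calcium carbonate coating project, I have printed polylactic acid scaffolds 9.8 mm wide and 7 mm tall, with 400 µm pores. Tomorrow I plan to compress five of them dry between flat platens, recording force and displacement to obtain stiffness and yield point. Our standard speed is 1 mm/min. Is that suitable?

Ceramic uptake depends on how quickly slurry is pressed into a scaffold, which is why coating runs need 100–200 mm/min and come out sparse at 1–5 mm/min. Your specimens are dry, however, so there is nothing to drive into the pores and no reason to hurry.

Divide force by the scaffold's cross-sectional area and displacement by its starting height. Take stiffness from the straight part of that curve and yield from where it bends over, noting the yield force so that later coating stays below it. Run all five at 1 mm/min as planned.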